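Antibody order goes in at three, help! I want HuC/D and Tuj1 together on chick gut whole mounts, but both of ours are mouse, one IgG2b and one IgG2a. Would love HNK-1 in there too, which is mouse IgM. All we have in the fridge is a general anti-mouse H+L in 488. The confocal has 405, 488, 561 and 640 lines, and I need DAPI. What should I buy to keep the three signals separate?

Buy three isotype-specific goat secondaries, each cross-adsorbed against the other mouse isotypes:

1. Get anti-mouse IgG2b in Alexa Fluor 568 for HuC/D.
2. Get anti-mouse IgG2a in Alexa Fluor 488 for Tuj1, which is bright enough to overcome gut autofluorescence.
3. Get anti-mouse IgM, µ-chain specific, in Alexa Fluor 647 for HNK-1.

That leaves 405 for DAPI. Invitrogen sells all three, and 555 can replace 568 if stock is short. Leave out your H+L, since it will bind all three primaries.

Start at 1:500 overnight at 4 °C, after blocking in goat serum with Triton, and scan sequentially. On the first run, test each primary alone with all three secondaries to reveal any cross-reaction or bleed-through.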